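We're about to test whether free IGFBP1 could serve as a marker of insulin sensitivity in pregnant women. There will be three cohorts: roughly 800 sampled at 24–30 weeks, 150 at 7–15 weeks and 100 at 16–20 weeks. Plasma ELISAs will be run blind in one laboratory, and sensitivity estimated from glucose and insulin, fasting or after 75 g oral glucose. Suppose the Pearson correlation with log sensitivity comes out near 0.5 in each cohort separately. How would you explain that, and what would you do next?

Your IGFBP1 comes from liver and, in pregnancy, decidua. Insulin suppresses hepatic production, so resistant women with high insulin should have less. Because your sensitivity index also uses insulin, some correlation is built into the physiology. That suits a marker, but doesn't show that IGFBP1 improves sensitivity.

Once secreted, it can bind IGFs, be cleaved or be cleared, and its phosphorylation affects both IGF binding and antibody recognition. Your ELISA therefore sees only part of the pool, and levels fall after glucose. Handling losses would have to track sensitivity in all three cohorts to create this result, so they more probably weaken it.

Gestational age could move both variables, but explaining 0.5 alone would require it to correlate about 0.7 with each. That is implausible within windows of four to eight weeks, given how much women differ, although I'd adjust for it, especially at 7–15 weeks.

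I'd read this as a real, moderate association, sharing about a quarter of the variance and probably reflecting hepatic insulin action in large part. Next, use fasting samples to test whether IGFBP1 adds anything beyond insulin, BMI and gestational week, validate it against clamps in a subset, and see whether early values predict gestational diabetes.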